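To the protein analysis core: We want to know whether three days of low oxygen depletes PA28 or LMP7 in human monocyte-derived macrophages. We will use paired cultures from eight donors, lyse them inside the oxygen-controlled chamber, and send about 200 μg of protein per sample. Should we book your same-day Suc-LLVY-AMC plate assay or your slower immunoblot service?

Reply: Reoxygenation during harvest is what we are usually asked about, and lysing inside the chamber deals with it.

Your choice turns on the fact that a plate well pools many forms of an enzyme into one number. When those forms overlap in function and can exchange subunits during assembly, their proportions may shift while the number holds steady.

Here the pool includes 19S-capped proteasomes, which need no PA28, and cores containing β5, which need no LMP7. Mouse macrophages can retain nearly all their gradient activity without PA28α/β, though the explanation is unconfirmed. Whether removing LMP7 depresses, spares or boosts cleavage is disputed, with no known reason for the differences. Human lysates may behave otherwise, but we suspect that the quick assay could return a false “no depletion”.

Please book immunoblots for both PA28β and LMP7 on all sixteen samples, since cleavage cannot be trusted to reveal either loss. We will load equal protein, with each donor's pair side by side. Because results are not uniform across laboratories, any later use of the plate assay needs a local check. For that, send wild-type, PA28-knockout and LMP7-knockout human macrophages, lysed just as your samples are, and we will measure the direction and size of any change against replicate variation.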